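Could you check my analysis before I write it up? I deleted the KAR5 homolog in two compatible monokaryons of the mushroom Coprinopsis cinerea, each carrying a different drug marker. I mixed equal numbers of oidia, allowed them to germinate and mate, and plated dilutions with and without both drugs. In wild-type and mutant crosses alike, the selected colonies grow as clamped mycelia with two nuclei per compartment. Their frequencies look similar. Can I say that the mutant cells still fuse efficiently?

Discounting these counts because the gene concerns karyogamy would throw away a sound result. Colony numbers mislead when nuclei normally merge soon after the cells do, because blocking that step can keep fused cells from growing. Your wild type grows as a dikaryon and postpones karyogamy until the basidium, long after you count.

Go ahead with the ordinary calculation. Divide double-resistant by total colonies, allowing for dilution, and compare mutant with wild type across independent matings. If the frequencies agree, report that you detected no cell fusion defect.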